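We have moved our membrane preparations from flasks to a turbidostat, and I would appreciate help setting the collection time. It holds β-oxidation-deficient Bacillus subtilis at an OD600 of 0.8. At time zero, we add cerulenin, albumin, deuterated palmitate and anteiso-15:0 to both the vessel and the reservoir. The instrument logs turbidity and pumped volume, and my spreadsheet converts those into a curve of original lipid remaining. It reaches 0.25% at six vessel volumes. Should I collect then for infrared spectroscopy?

Your curve arises from the pump replacing culture as the cells grow, so that inherited material falls as exp(-V) after V vessel volumes. Neither log records whether new membrane comes from the feed or from residual synthesis, which makes the curve a best case.

Six volumes amount to about nine doublings. In flasks, adaptation and clearance can require roughly 22–35 doublings, or five to eight 1:20 passages. That corresponds to about 15–24 volumes, but the range is weakly established and may not carry over to your reactor.

Prepare enough medium for that duration, and draw a sample every three volumes, the equivalent of one passage. Analyze its fatty acid methyl esters by GC/MS, following iso-branched chains and anteiso-17:0. Begin collecting only when they are below what your spectra can tolerate.

Titrate the cerulenin beforehand and keep the reservoir supply fresh. At each sampling, inoculate washed cells into medium with inhibitor but no fatty acids. Growth there, or a plateau in native chains, means you should recheck the block. Finally, measure the collected cells, since their chain ratio need not match the reservoir's.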